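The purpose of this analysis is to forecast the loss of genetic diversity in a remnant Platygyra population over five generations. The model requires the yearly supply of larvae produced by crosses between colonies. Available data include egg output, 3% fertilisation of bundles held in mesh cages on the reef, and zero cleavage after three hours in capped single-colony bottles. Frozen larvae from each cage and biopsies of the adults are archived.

Genotype the archived larvae and adults before setting the model's crossing rate. Assign sires from several hundred SNPs with mothers eligible, then calculate crossed larval supply as egg output × 0.03 × outcrossed fraction × survival to the larval stage. Enter selfed larvae separately, since they lose about half their mother's heterozygosity. The bottles do not justify treating all 3% as crosses, because Platygyra can self, sometimes too late for a three-hour reading. Every caged larva might have just one parent, in which case an uncorrected forecast would overstate the diversity retained.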